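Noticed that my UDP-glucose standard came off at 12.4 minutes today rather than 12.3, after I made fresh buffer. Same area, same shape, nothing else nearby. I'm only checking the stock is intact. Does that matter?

No, that doesn't matter. A shift of 0.1 minutes is less than 1% of the retention time, and is normal with fresh buffer, since tiny differences in pH or ionic strength move nucleotide sugars slightly.

Breakdown would show as a smaller UDP-glucose peak with new peaks, typically UMP or UDP. With the same area, the same shape and no new peaks, your stock looks intact, so carry on using it and take 12.4 minutes as the reference for this batch of buffer.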